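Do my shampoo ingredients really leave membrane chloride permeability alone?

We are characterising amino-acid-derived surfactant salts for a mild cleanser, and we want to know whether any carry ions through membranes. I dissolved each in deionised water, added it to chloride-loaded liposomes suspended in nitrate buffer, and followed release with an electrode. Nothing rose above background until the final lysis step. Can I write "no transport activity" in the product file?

Best answer: Retest from DMSO first. Amphiphiles that self-associate may look inert when delivered in water yet release chloride when delivered in DMSO, which makes it the better default. Pipette 100 µL of a 5 mM neat DMSO stock directly into 5 mL of stirred 1 mM lipid, then try larger volumes, each with its own solvent blank. This may not matter for your ingredients, since findings vary for unknown reasons, and 95:5 water/ethanol can match DMSO in a pH-gradient assay. Check the solvents side by side, include your cleanser's aqueous formulation, and file each result with its stock solvent and concentration.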